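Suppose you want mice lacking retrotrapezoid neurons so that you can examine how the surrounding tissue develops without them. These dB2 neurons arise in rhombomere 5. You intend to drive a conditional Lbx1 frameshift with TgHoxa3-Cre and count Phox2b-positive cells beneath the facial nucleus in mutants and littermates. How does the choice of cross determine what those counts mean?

A conditional mutant loses neurons when Cre reaches their lineage and they need the disrupted gene. Surviving cells can therefore reflect either independence from the gene or a failure to recombine it. That ambiguity matters for possible r6 derivatives, since TgHoxa3-Cre covers only part of r6 at E11.5 and MafB-Cre covers it all. Your cells come from r5, which both lines reach, and the Lbx1 frameshift eliminates them with either driver. The difference in coverage thus drops out of your comparison. Use TgHoxa3-Cre and count the cells as intended.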